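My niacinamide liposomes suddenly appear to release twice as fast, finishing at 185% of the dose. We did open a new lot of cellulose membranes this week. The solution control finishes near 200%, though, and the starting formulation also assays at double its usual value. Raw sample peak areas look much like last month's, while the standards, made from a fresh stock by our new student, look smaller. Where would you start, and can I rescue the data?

Start with the new standard stock, which is probably about half its stated concentration. That would double every calculated result while leaving sample areas unchanged. The membranes cannot explain a doubled formulation assay, and your data are very likely recoverable.

1. Compare the old and new calibration slopes. The new one should be about half. Keep the suspect stock and all remaining samples, refrigerated and protected from light.

2. Go through the preparation with the student. Look first for a wrong flask, pipette or extra twofold dilution, then a weighing or calculation slip. Also check the concentrations entered in the software and the injection volumes.

3. Prepare two stocks from separate weighings, for example 25 mg in 25 mL each. Their responses per unit concentration should agree within about 2%. Run dilutions alongside the suspect standards, a fresh dilution of the suspect stock and a few retained samples. If that fresh dilution reads low, the stock is wrong. If it reads correctly, the error was in the working standards.

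4. Reprocess the original areas. If the suspect standards all contain 0.50 of their nominal concentration, multiply your results by 0.50, using the measured factor rather than one chosen to give 100%. If the error varies by level, use the new curve, provided the retained samples reproduce their original areas.

A factor of two would put the liposomes at about 93% and the control near 100%. The apparent doubling of release rate should disappear too. You can check that now by scaling each curve to its own plateau and overlaying last month's. Only if the shapes differ would I compare membrane lots using the solution control.

If the suspect solutions are gone, reassay the retained samples. Failing that, normalise to the formulation assay from the same calibration, which cancels a proportional error. Keep the original results with a record of the correction, and check future stocks against a second weighing.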